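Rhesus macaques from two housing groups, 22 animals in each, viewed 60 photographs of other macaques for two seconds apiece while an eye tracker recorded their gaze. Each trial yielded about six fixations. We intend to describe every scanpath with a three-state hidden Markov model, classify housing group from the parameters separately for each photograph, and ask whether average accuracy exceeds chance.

Six fixations constrain a model weakly, so fitting can settle on different solutions from different random starts. The parameters therefore depend on both the gaze data X and the seed s. With labels y, accuracy averaged over photographs is A(X, y, s).

A permutation test varies y while holding s fixed. Its p-value is thus conditional on one set of fits and cannot expose seed variation. Averaging over photographs can still leave a few percentage points of that variation, enough to decide a weak effect's significance. Evidence for this magnitude is narrow, so measure it yourself.

It follows that s must vary too. Fix at least ten seeds beforehand and refit everything under each, ordering states consistently. Cross-validate each photograph, learning scaling, one principal component and the classifier from training animals only. Repeat with 2,000 shuffles of the animals' labels. If b shuffles reach the observed accuracy, p = (1 + b)/2,001.

Shuffled labels carry no information, so accuracy well above 50% suggests leakage. Report every seed's mean, median, shuffled accuracy and p-value, calling mixed significance fragile.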